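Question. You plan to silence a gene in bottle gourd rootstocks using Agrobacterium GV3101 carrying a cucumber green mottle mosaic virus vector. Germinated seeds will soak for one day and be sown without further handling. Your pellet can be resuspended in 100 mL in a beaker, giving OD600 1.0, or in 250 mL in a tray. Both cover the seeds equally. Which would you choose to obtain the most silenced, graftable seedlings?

Model answer. Damage to the cotyledons is the usual worry with rootstocks, but neither option cuts or injects them.

The real difference is how hard the treatment is driven over a long period. Many processes yield most at moderate intensity, because further forcing encourages competing effects. DNA origami kept warm for days, as insurance that it folds, mainly gains clumps, probably because finished structures stick together.

Here the insurance is extra bacteria, and the product is a silenced seedling. Choosing the beaker would sacrifice most of those seedlings while seeming the safer course. Stress or plant defences may be responsible, though neither is proven.

In a day-long seed soak, silencing peaks well below the 1.0 used for leaves. On limited evidence, expect about a quarter of bottle gourd seedlings to be silenced at 1.0 and about nine in ten at 0.4. The tray gives 1.0 × 100/250 = 0.4, so choose it. Soak for one day without vacuum or surfactant, and score bleaching in parallel phytoene desaturase controls at about three weeks.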